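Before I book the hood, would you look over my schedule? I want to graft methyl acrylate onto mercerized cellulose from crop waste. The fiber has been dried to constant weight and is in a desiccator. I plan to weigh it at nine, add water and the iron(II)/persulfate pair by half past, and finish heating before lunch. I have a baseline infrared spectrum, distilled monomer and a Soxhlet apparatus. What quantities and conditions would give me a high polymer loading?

The half hour between desiccator and initiator is what catches my eye. Drying gives you a reliable starting weight, but probably also closes the pores through which reagents reach the cellulose. Even mercerized fiber can then gain next to nothing, when it might have gained most of its own weight after reswelling. Move your weighing to the previous morning.

1. Record the mass of a 0.5 g portion, cover it with 100 mL of water, and stir slowly for 24 hours at room temperature.
2. Take the whole suspension to the hood and attach a condenser. Keep that liquid-to-fiber ratio, since either more or less water can reduce the yield sharply. Degassing is unnecessary in this setup.
3. Heat to 40 °C and give the fiber 10–15 minutes with ferrous ammonium sulfate and potassium persulfate at a 1:1 molar ratio. Try a few millimolar of each, and refine the dose later.
4. Introduce the monomer gradually until it reaches 0.24 mol/L. Allow two full hours at 55–65 °C, even if lunch has to wait.
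5. Rinse with water, remove homopolymer with acetone in the Soxhlet for 72 hours, and dry. Accept the weight once a repeat extraction leaves it unchanged.
6. Subtract the starting dry mass from the extracted dry mass, divide by the starting dry mass, and multiply by 100 to obtain percent grafting. The ester absorption near 1735 cm⁻¹ should also exceed your baseline.

A day is a working soak time with little evidence on alternatives. For your crop waste, run replicates with and without it, and try longer periods until the loading levels off. Should it level off low, examine temperature, persulfate and heating time before you consider excluding oxygen.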